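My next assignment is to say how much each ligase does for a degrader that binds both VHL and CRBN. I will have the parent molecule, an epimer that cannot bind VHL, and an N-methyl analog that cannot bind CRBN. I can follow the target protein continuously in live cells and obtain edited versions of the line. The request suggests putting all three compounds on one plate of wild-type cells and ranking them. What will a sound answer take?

A quick ranking could make an essential contribution look like none at all. That happens with the dual-ligase degrader AB3067 in HEK293 cells. Its epimer degrades BRD4 more potently than the parent, while deleting VHL makes the parent tens of times weaker and halves its maximal rate. Its N-methyl analog is also an imperfect match, being weaker than the parent even in cells without CRBN. How widely such mismatches occur is unsettled, so I need to check my own compounds in my own line.

Above all, I must hold the molecule constant and take away the ligase.

1. I'll plate matched wild-type, VHL-knockout and CRBN-knockout cells.
2. I'll give each the parent in threefold dilutions from 5 pM to 3 µM, with vehicle wells, and record the target for 24 hours.
3. I'll fit the DC50, the concentration giving half-maximal degradation, and the maximal degradation rate. For each ligase, the potency shift is knockout DC50 divided by wild-type DC50. I'll take the same ratio for rate.
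4. If I can, I'll restore each missing ligase and look for recovery, because differences between clones can distort a shift.
5. I'll run the epimer beside the parent in VHL-knockout and wild-type cells. In the knockout both depend on CRBN alone, so overlapping curves would show a matched pair and make the wild-type comparison reasonable. The N-methyl analog gets the equivalent test in the CRBN knockout.
6. If parent and epimer differ without VHL, I can look for a reason by comparing their CRBN binding in live and lysed cells. A gap seen only in live cells would suggest a difference in how much compound gets in or stays in.

No explanation would rescue a mismatched pair. I'll leave any such pair out of the estimate and hand in the parent's shifts between wild-type and knockout cells.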